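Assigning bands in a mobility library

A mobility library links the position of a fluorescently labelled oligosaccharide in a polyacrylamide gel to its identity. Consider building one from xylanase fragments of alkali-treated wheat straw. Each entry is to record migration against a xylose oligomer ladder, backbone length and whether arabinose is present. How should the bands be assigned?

Most workers would add a GH62 arabinofuranosidase and score the bands that shift. A stationary band, however, may still contain arabinose. At least one enzyme of this family removes isolated α-1,3-arabinoses but leaves those on successive xyloses, whether the pair lies inside the fragment or begins at its non-reducing end. One or more GH51 enzymes remove both sorts.

Give every sample three lanes: untreated, GH62-treated and GH51-treated. Use each enzyme at 2 μM for 24 h at 21 °C.

Published experience is not uniform, so calibrate the enzymes on a mixture of authentic fragments with isolated and successive arabinoses. Score the loss of each parent band, as both may collapse to the same backbone. Spacing can be proposed only when GH51 removes both parents and GH62 removes just the one with isolated arabinose. Read backbone length by comparing the stripped product with the ladder, and establish branch positions by tandem mass spectrometry.

In the wheat straw library, enter a band shifted by GH51 alone as arabinosylated, and add its spacing once the spectra agree.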